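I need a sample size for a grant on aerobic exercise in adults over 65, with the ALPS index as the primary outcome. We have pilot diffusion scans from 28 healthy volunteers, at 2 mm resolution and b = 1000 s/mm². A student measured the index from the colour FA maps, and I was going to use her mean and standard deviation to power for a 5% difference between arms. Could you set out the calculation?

Remeasure the pilot first, because both inputs depend on where the regions sit. Voxels with convincing colour and FA can contain left–right crossing fibres. These raise ALPS by varying amounts, potentially more than your entire 5% target.

Make a λ2/λ3 image by dividing the middle eigenvalue by the lowest, and blank the colour map wherever it tops 1.8. Support for this cutoff is limited, so settle it only after seeing that it blanks known crossings without erasing coherent bundles. Ask a blinded rater to position 2 × 2 voxel regions in both hemispheres' blue and green bands at the ventricle bodies, excluding blanked voxels and lesions.

For 80% power at a two-sided 5% significance level, you need about 16 × (SD/Δ)² people per arm before dropout, where Δ is 0.05 times the mean. Work this out for both the student's measurements and the new ones. Expect a lower mean and usually a smaller SD after adjustment.

Budget for the larger sample, since masking could remove some of the real signal you hope to change. Prespecify reporting both indices, and describe neither as validated glymphatic function.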